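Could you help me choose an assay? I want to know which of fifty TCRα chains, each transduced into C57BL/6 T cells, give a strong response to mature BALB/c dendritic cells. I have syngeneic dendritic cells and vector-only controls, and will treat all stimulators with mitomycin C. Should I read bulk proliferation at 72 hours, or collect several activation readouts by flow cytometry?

Stimulator growth won't confuse matters, since you are arresting those cells.

I did pause over using division to report recognition, because a test that needs extra help will miss positives wherever that help is lacking. With tumor stimulators, T cells can kill their targets without measurably multiplying, probably for want of costimulation.

Your targets, though, are mature dendritic cells. They carry abundant MHC and costimulatory molecules, and are the classic stimulators of a mixed lymphocyte reaction. Strong responses to them are just what proliferation detects well.

Take the bulk assay. Culture 100,000 responders per well in triplicate, repeat independently, and accept chains that significantly exceed both their syngeneic background and the allogeneic response of your control T cells.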